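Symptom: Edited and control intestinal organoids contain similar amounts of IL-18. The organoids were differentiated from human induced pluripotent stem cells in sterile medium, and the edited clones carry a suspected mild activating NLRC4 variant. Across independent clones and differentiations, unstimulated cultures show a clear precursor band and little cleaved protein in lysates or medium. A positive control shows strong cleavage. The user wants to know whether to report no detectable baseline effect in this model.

Such readings arise when epithelial cells make and store IL-18 precursor but have little inflammasome activity to process it. If a variant does not appreciably raise that activity at rest, edited and control cultures look alike.

A similar match would be inconclusive in intestine from conventionally housed mice. There, commensals induce IL-18 in both genotypes and can bury a small difference, so germ-free animals are compared alongside colonized ones. These organoids were grown from stem cells in sterile medium and have never had a microbiota. That source of background is absent, and the straightforward reading holds.

Finish the usual analysis. Normalize IL-18 to total protein, account for clone and differentiation rather than counting wells as independent replicates, and give the edited-minus-control difference with its confidence interval. Show the blot with its positive control to establish that cleavage was detectable.

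Report that the variant caused no detectable increase in baseline maturation in these organoids. Keep the claim to the culture model, since epithelium alone need not behave like whole intestine.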